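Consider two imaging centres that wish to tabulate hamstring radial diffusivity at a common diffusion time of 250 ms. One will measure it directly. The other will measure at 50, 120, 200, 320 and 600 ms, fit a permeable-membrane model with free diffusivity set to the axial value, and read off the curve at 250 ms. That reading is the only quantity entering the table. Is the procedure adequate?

It is. The choice of free diffusivity causes trouble when random permeable barrier parameters are converted into tissue properties, since too large a value understates diameter and overstates permeability. Those biases arise as the remaining parameters shift to keep the curve near the measurements.

Here only the curve is used, at a time bracketed by measured points, so that compensation is harmless. There is no need to calibrate free diffusivity or repeat the analysis at several values. Inspect the residuals as for any interpolation and, given a close fit, enter the 250 ms value in the table.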